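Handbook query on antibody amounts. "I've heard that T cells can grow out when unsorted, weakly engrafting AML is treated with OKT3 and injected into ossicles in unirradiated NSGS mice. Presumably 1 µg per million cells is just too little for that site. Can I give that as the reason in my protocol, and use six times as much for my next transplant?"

Neither is justified. The outgrowth occurs with about half of such samples, but underdosing is only one candidate cause.

1. Describe the effect without assigning a mechanism, because weak leukemia or host strain might also explain it.
2. Don't rely on extra antibody. Although 5.83 µg per million cells can work in bone, it is unproven in ossicles.
3. Track CD3 and ossicle engraftment yourself, as labs' experiences differ.
4. Keep 1 µg per million cells and inject intravenously, because that route prevents the outgrowth.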